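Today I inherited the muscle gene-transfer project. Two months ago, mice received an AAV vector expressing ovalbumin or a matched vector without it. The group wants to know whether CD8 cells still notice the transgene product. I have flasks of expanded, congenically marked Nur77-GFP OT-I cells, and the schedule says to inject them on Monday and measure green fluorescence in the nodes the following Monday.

I could get flat GFP despite real recognition, because these cells were already stimulated and the signal can fade. The evidence comes from one infection model, so I will check both readouts here and let division decide. I will add CellTrace Violet just before injection, gate donors congenically, and calculate the percentage as dim as host CD8 cells. For each node type, I will subtract the control-vector mean from the ovalbumin mean. A repeatable excess means antigen drove division. Distant nodes cannot supply my baseline, because divided cells circulate.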